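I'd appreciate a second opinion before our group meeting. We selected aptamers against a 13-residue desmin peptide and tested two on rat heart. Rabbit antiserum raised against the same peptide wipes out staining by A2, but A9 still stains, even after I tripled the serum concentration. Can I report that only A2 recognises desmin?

Report A9 as unresolved. The antibodies may cluster at one end of the peptide and leave A9's site free, in which case tripling them changes nothing.

Test for simultaneous binding first. Coat protein A beads with your antiserum, wash, and incubate for an hour with or without 3 µM peptide. Wash three times, then add each aptamer separately at 1 µM for an hour. After three further washes, elute with 0.15 M NaOH and neutralise with equimolar HCl. Using replicate qPCR and standards, calculate copies recovered with peptide over copies without. Enriched A9 with A2 near background points to separate epitopes.

Next, stain heart with 250 nM A9 pre-incubated with 12.5 µM recombinant desmin, leaving the protein present. Staining should weaken, while that of an unrelated aptamer should persist. Also probe an A9 pull-down from heart homogenate with a desmin antibody.

Keep A9 if everything agrees. Failure despite good controls makes off-target binding likelier. Additional targets remain possible either way, and desmin knockout tissue would test that better.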